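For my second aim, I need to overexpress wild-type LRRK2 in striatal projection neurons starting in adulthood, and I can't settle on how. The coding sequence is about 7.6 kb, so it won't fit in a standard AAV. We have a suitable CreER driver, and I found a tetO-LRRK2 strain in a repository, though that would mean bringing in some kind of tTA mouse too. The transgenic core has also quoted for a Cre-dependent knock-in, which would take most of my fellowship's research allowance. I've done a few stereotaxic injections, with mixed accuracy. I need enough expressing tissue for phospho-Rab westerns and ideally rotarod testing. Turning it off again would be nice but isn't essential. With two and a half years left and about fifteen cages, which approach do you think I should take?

I'd import tetO-LRRK2, after confirming it is wild-type and available live, and cross it to Camk2a-tTA. Two alleles fit fifteen cages, a quarter of pups from hemizygous parents are usable, and broad striatal expression suits westerns and rotarod better than variable injections.

Feed 200 mg/kg doxycycline chow from mating until about eight weeks, then allow four to eight weeks for expression. Pilot striatal LRRK2 and phospho-Rab10 and Rab12 blots, including mice kept on doxycycline. For rotarod, plan on 12 to 15 per group with tTA-only littermate controls, since tTA itself can affect behaviour.

The catch is cortical and hippocampal expression. If your aim demands striatal specificity, use your CreER with a Cre-dependent tTA instead, accepting an extra cross and lower yields. I'd start with ROSA-LNL-tTA, since ztTA can give no expression with neuronal CreER drivers despite its stronger promoter. Neither is guaranteed with LRRK2, so blot the first induced triple transgenics before expanding. The knock-in would consume your budget and probably over a year.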